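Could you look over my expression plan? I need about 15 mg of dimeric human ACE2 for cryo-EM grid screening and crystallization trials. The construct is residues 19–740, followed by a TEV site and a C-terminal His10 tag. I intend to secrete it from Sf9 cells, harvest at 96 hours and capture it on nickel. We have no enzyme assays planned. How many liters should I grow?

Change the construct first by introducing T371W. ACE2 is a zinc carboxypeptidase, and this ectodomain trims off its own C-terminal His tag during culture. Your wild type would be secreted normally, but much of it would pass straight through the nickel column. T371W obstructs the substrate pocket, preserving the tag while leaving the dimer intact. Expect about 10 mg/L.

Adding 1 mM EDTA protects the wild type's tag if you ever need activity, but it cuts yield at least tenfold, even for the mutant. For your structural work, grow two liters of T371W without EDTA.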